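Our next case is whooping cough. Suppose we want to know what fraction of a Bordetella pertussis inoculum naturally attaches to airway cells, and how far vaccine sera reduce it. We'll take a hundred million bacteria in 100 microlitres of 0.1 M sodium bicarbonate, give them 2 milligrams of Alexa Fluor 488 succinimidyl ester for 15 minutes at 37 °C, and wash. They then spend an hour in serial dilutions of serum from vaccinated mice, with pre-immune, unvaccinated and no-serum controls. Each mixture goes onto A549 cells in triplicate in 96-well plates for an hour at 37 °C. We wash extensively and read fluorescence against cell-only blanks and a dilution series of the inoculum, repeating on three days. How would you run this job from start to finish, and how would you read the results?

The labelling step deserves some arithmetic. Two milligrams of dye is about 3 micromoles, giving roughly 30 mM, or twenty billion molecules per bacterium. That concentration is tens to hundreds of times those ordinarily used for labelling, and hydrolysis in bicarbonate will not remove it quickly enough to prevent extensive reaction with surface lysines. Each reaction replaces a positive charge with a bulky, negatively charged group. Filamentous haemagglutinin and fimbriae bind sulfated host sugars partly through basic residues, so attachment could change substantially, most likely downward. Antibody epitopes may also be altered, and any dye solvent adds further stress. Every serum control uses the same modified bacteria, while the inoculum curve only converts fluorescence to numbers, so none would reveal this.

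Serum also does more than block adhesins. Complement can damage antibody-coated bacteria, and agglutination changes settling and retention. Heat inactivation and microscopy address these effects. Exposed plastic can retain bacteria too, although confluent monolayers should keep that contribution small.

The job should therefore begin with validation. Fresh, Bvg-positive bacteria should be split into untreated, mock-labelled and labelled portions, with dye titrated downward a hundredfold or more. Viability and attachment should be compared independently of fluorescence, using colony counts and qPCR respectively. The dose to adopt is the lowest that gives adequate signal and matches unlabelled attachment. If none does, unlabelled bacteria should be measured directly. The serum series can then proceed as planned, with heat-inactivated sera, confluent cells, cell-free wells and a check that the monolayers survive washing.

The attached fraction is the blank-corrected signal, converted to bacteria, divided by the input. Inhibition is one minus the ratio of attachment in vaccine serum to that in equally diluted pre-immune serum, with the 50% titre confirmed on unlabelled bacteria. As written, the assay measures heavily modified bacteria on A549 cells and probably underestimates native attachment, by an amount only the unlabelled comparison can establish.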